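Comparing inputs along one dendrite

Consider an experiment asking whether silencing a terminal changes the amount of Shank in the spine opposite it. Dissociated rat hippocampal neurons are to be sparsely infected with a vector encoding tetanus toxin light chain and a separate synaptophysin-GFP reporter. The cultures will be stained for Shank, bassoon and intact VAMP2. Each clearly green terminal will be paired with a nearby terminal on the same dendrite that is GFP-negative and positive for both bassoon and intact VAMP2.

Neighboring terminals make doubtful controls when they are chosen solely for having no GFP. In this culture system, many terminals without intact VAMP2 display no reporter, so a GFP threshold lets them into the control group. The present design requires every control to stain for intact VAMP2. Terminals lacking both signals are thus excluded, regardless of how they arise, and the ordinary paired analysis is appropriate.

Begin with the routine confirmation that the antibody labels most toxin-free terminals and gives little signal in clearly green ones. Treat the green terminals as silenced, since they lose nearly all their intact VAMP2. With the Shank channel hidden, match each to the nearest qualifying neighbor, and discard contacts where terminals overlap. Measure background-subtracted Shank intensity at both spines, take the difference within each pair, and summarize the differences by independent preparation.

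Both members of a pair share a postsynaptic cell and a surrounding network, an advantage that separate control cultures would forfeit. Keep the individually verified neighbors and analyze the data in pairs.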